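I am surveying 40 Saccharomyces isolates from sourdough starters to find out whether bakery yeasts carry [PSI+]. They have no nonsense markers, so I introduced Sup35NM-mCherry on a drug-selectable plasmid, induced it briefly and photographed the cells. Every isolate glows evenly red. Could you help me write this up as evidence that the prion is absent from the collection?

All your negatives rest on mCherry. With that tag, even [PSI+] strains usually glow evenly, probably because cleavage releases fluorescent fragments that cannot join aggregates. Record the isolates as undetermined.

Repeat the survey with Sup35NM-GFP or Sup35NM-TagRFP-T, treating known [PSI+] and [psi-][pin-] strains identically. Use the shortest induction that gives clear foci in the positive, then compare each isolate's fraction of cells with foci against both controls. Accept negatives only if that positive control works. Since bakery isolates may behave differently, confirm by testing for SDS-resistant Sup35 on semi-denaturing agarose gels.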